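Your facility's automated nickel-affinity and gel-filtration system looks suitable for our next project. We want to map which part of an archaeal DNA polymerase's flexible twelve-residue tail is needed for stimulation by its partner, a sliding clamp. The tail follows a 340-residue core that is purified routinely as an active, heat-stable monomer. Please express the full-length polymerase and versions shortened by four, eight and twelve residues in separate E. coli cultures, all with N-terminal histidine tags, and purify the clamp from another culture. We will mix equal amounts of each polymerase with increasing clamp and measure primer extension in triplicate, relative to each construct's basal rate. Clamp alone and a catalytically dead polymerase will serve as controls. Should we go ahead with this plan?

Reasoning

Could shortening the tail change what comes off the columns? The histidine tags are at the opposite end, so every construct keeps its handle for nickel binding. Twelve residues amount to roughly 1.3 kDa out of about 39, so all four should behave much alike on gel filtration. The core is already known to be an active, stable monomer, which makes misfolding unlikely, and comparing each construct with its own basal rate cancels modest differences in active fraction.

What might travel with the polymerase? If it arrived already carrying clamp, the basal rate would be inflated and stimulation hidden. But the archaeal clamp is made in a separate culture, so the partners first meet in the assay. The bacterial clamp is unlikely to bind a foreign tail tightly enough to survive both columns, and its complex would be about three times the monomer's size. Host polymerase activity could contaminate a preparation, but the dead polymerase and clamp-only controls would expose that.

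Might the flexible tail be clipped in E. coli? That is possible, and gel filtration would not resolve the products. Still, nothing here suggests unusual susceptibility, and wholesale clipping would reveal itself as a full-length enzyme that failed to respond, so it would be unlikely to yield a convincing false map.

Once everything is mixed, can the clamp reach the DNA, and will the comparison mean anything? A ring can thread onto the free ends of an ordinary linear primer-template without a loader, and any loading limitation is shared by all constructs. Titrating the clamp then helps distinguish weakened stimulation from its loss. Nested deletions will locate where required sequence begins to be removed, to within four residues, which suits the question.

I am fairly confident that none of these concerns warrants a change. The constructs suit the purification system and the controls cover the plausible contaminants, so go ahead as planned.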